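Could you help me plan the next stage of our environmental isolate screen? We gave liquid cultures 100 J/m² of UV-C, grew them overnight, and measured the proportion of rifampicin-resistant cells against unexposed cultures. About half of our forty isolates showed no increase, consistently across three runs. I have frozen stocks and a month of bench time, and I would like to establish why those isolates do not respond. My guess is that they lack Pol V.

Spend the first week turning the dose down. Your exposure can conceal strong mutability, probably by killing the would-be mutants, even in isolates with multiple Pol V operons. Consistent repeats cannot exclude this.

Retest independent cultures at 0, 2, 5, 10, 20 and 100 J/m², counting survivors right away. Regrow in darkness, then express each median mutant frequency relative to the unexposed median. No optimum is established, so continue downward if the lowest dose responds most or kills heavily. Accept "not detected" only when low doses with good survival also show nothing.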